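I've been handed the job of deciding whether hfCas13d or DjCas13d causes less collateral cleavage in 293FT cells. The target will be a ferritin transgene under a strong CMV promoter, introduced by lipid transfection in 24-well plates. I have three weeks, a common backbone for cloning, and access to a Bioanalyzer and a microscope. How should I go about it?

I need something observable to represent a broad activity, and whatever I pick may bring conditions of its own. True positives that fail those conditions vanish. Bacteria can cling together when packed, yet look nonsticky in a settling test, because settling also demands that they find each other in suspension and sink.

The quick option, looking for fragments under 28S, demands that the enzyme attack rRNA in particular. That may be a habit of the CasRx lineage. DjCas13d leaves rRNA alone while disrupting hundreds of genes, and hfCas13d, though cleaner, breaks it with the occasional guide. I could hand back exactly the wrong recommendation.

So the Bioanalyzer won't rank or eliminate either candidate. I'll measure guide-dependent loss of untargeted mCherry, which tracks RNA-seq for overexpressed targets like mine. It goes into the common backbone, with matched spacers and each ortholog's own repeat. After 48 hours I'll divide background-corrected fluorescence with the ferritin guide by that with a non-targeting guide, using four wells of each per enzyme. At similar knockdown, the value closest to one wins.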